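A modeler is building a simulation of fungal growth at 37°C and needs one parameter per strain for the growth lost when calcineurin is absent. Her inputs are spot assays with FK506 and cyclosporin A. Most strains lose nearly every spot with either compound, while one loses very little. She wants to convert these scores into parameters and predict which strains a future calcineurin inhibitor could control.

Let G(a) be growth at fractional calcineurin activity a. The desired parameter is D = G(1)/G(0). A drug leaves some activity r, so its plate measures E = G(1)/G(r). If growth rises with activity and the drug affects nothing else, G(r) ≥ G(0), and therefore E ≤ D.

The value of r depends on entry, efflux and the binding partner, FKBP12 for FK506 or cyclophilin A for cyclosporin A. Both drugs can leave r large in one strain while driving it near zero in relatives. Two small values of E are thus only two lower bounds. Expect deletion, which sets a to zero, to cost more growth.

G also depends on culture conditions. A mutant's advantage on agar may disappear in liquid, so even a plate-derived D can be too low. The procedure follows from these points.

1. Obtain two independent catalytic subunit deletions per strain, ideally complemented at the native locus, since ectopic copies may rescue incompletely.
2. Spot parents and mutants in fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Grow them for 48 hours at 24°C and 37°C.
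3. If the untreated mutant loses n spots against its parent at 37°C and m at 24°C, estimate heat-specific dependence as 5^(n−m).
4. Test the assumptions. An untreated mutant below its treated parent suggests r > 0. Drug injury to the mutant implies other targets, and the inequality fails if these dominate.
5. Compare mutants across strains, since D and r can both vary.
6. Shift warm plates to 24°C for 48 hours to decide whether to model arrest or death.
7. Check the ranking in triplicate shaken cultures at both temperatures for up to 96 hours before predicting that any strain escapes control.

For sensitive strains, E may approximate D. For tolerant ones, the evidence is scant and qualitative, the mechanism is unconfirmed, and no multiplier converts E into D.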